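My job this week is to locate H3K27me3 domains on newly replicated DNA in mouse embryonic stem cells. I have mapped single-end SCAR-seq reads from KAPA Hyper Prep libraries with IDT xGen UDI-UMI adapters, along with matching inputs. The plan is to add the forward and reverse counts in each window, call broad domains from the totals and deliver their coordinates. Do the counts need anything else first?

These adapters ring a bell. In this workflow, the reads appear to represent the complement of the nascent strand. That would reverse the partition score, (F − R)/(F + R), where F and R are the forward and reverse mapped signals, and make leading-strand histones look like lagging-strand ones.

If I were asking which sister carries the mark, I would put H4K20me2 from MCM2-2A mouse embryonic stem cells through the same preparation and code. Should its known leading-strand bias come out backwards, I would first try a single multiplication by −1 and check that the control then pointed the right way.

But my domain caller only sees F + R. Exchanging the strands gives R + F, which is the same number in every window. Enrichment over input is therefore unchanged, and so are the domain boundaries. An orientation control could not alter any coordinate I deliver.

I will sum the two strands and call the domains as planned, with no correction.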